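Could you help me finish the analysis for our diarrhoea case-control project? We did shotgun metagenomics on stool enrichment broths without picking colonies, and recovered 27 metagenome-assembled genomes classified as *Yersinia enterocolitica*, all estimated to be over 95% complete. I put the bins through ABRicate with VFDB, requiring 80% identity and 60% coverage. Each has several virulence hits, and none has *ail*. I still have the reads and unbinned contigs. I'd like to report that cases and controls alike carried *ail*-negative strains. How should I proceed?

First establish whether your search can see this gene. With those settings, VFDB screening can miss *ail* in all the *Y. enterocolitica* genomes that have it, even as other virulence genes appear normally. Bins undergo the same comparison as isolate assemblies, so a real difference between your groups could be erased. Here is my plan.

1. Read the header of the *ail* record in your database and note the species. A divergent reference from another species is the suspected cause, although that has not been tested directly and releases may differ.

2. Put an established *ail*-positive *Y. enterocolitica* genome of biotype 2/3 or 4 through the identical screen. This step matters most, because a miss invalidates all your negatives. A *Y. pseudotuberculosis* control would falsely reassure you, as its *ail* can be detected regardless.

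3. Annotate the bins with Bakta and collect the Ail-like candidates, or search them with *ail* from your own species. Include the unbinned contigs, since binning can leave genes behind.

4. Align each candidate to the *Y. enterocolitica* reference. Stool contains many enterobacteria with related proteins such as OmpX, so product names are insufficient. Select identity and coverage limits that distinguish known carriers from known non-carriers, instead of relaxing them until something appears.

5. Check the calls against sequence type and companion markers. Finding *ystA* or virulence plasmid genes without *ail* points to a missed call, whereas *ystB* alone fits biotype 1A. Missing plasmid genes mean little, because plasmids can be lost during culture or binning.

6. For now, describe carriage as undetermined in both groups. After validation, give confirmed counts, methods, database version, thresholds and control results. Because bins are incomplete, call the remaining negatives "not detected".

Finally, avoid assigning biotype or harmlessness from *ail* alone. Some biotype 1A strains carry it, and that biotype's role in illness remains unsettled.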